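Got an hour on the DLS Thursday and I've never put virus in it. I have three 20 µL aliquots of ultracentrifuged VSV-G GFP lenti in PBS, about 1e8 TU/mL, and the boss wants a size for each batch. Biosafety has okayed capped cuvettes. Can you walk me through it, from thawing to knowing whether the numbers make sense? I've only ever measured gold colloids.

I'd dilute each aliquot fivefold in PBS and measure it in a capped low-volume cuvette. Single virions are about 100 to 150 nm, but your main peak may be nearer 400 to 500 nm, because purification removes serum proteins that keep VSV-G particles from sticking together. Virus scatters far less than gold, so dust matters more. Before Thursday, check that your cuvettes work with 100 µL, and filter some PBS and serum at 0.1 or 0.22 µm.

- Before your slot, thaw on ice and mix by gentle pipetting. Don't vortex or sonicate, and don't filter the virus, because you'll lose much of it.
- In the cabinet, add 80 µL of calcium-free PBS to each aliquot. Spin all three for two minutes at about 2,000 g in sealed containment to drop debris, then load without bubbles, cap and disinfect the outside without smearing the windows.
- Replace your gold settings with the protein material preset and PBS as dispersant. Use 25 °C, backscatter if available, automatic attenuation and two minutes of equilibration.
- Run the PBS blank, then three measurements per batch. Allow ten minutes per cuvette.

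Believable data have smooth, overlapping correlation curves, a flat baseline and a count rate around ten times the blank or more at the same attenuation. Clusters alongside free virus can push the PDI above 0.3.

A large peak or a tail on the curve suggests aggregates if it repeats, and dust or bubbles if it jumps between runs. If it repeats, add serum to 10% in one cuvette, keeping the pH below 7.4, and compare with 10% serum in PBS at the same attenuation and position. A fading large peak suggests viral clusters dispersing, though serum's own scattering can mimic that. To confirm later, check on spare material that serum lets more p24 through a 0.2 µm filter.

A peak near 10 nm is usually leftover serum protein. If the signal is weak, lengthen the acquisition, then fall back on a smaller cell with less dilution or on nanoparticle tracking. Try one batch before diluting the others so you can adjust.

Give your boss the Z-average, PDI and intensity peaks for each batch in PBS, noting the dilution, spin and standing time. Clusters dominate the scattering and needn't mean a bad batch. Vesicles pellet with the virus, so these numbers describe the whole prep and won't establish infectivity. I wouldn't read much into a 10 nm difference between batches.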